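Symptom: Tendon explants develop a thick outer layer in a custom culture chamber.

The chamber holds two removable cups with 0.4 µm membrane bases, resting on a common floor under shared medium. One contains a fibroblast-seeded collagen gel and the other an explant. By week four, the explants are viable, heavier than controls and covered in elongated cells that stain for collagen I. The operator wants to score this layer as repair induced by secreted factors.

Test the layer for a marker unique to the source cells before scoring it. Over about three weeks, fibroblasts can reach a neighboring membrane compartment and cover its contents. The route is unknown, although a common floor offers a possible path. Shape and collagen I cannot distinguish them from tendon cells, and a covered explant can remain healthy.

1. Start a run with identifiable source cells. This matters most. Use a stable fluorescent label or a difference in species, sex or genotype, because dyes dilute over weeks.

2. Include cell-free gel controls and chambers pairing the seeded gel with an empty cup. Cells in that cup demonstrate crossover. A clean cup does not clear the other chambers, since an explant might attract cells.

3. Examine the floor, cup walls and explant at least weekly. If visibility is poor, fix spare chambers around weeks two and three. Note whether any benefit appears before source cells arrive.

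4. At harvest, photograph the explant before moving or rinsing it. Stain the floor and both faces of each membrane for nuclei. Test the explant and its outer layer for the marker, with source gel and unexposed tendon as positive and negative controls. Only then interpret weight, DNA or collagen.

5. State what fraction of chambers showed crossover, and analyze the effect with and without them. If any did, try suspending the cups or moving them to fresh chambers at each feed, then check again.

6. Give separate explants filtered conditioned medium. A reproduced benefit supports contact independence. Failure is inconclusive, because factors may decay or signaling may need to run both ways.

These precautions are unvalidated, and laboratories do not all see crossover, so let your own chambers settle whether it occurs. Without verification, describe the result as a co-culture effect in which contact was not ruled out.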